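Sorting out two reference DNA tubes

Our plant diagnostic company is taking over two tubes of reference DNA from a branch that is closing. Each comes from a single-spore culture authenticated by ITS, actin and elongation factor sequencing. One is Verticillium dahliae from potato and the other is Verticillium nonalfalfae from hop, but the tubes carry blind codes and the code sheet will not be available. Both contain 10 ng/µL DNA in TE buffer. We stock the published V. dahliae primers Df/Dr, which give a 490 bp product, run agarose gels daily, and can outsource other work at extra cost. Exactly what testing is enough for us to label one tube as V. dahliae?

A species-specific PCR earns its name by separating a target from known relatives, using clean DNA from pure cultures. That is just the material I have here. Both cultures were single-spored and authenticated at three loci, so I only need to work out which of two established identities belongs to which tube.

My first concern is specificity. Df/Dr targets the ribosomal ITS region, and some Verticillium longisporum hybrids carry a dahliae-type ITS. That would matter for an unknown isolate from a brassica, but neither tube contains that species. The only competitor is V. nonalfalfae, which these primers should not amplify under their specified conditions. Sequencing would therefore buy me information the closing branch has already established.

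Could a failed reaction mislead me? At 10 ng/µL there is ample template for a multicopy target, and 1 µL of standard TE in a 25 µL reaction contributes only 0.04 mM EDTA, too little to deplete the magnesium. More importantly, if I test both tubes, failure of the V. dahliae reaction gives me two blank lanes, which cannot produce a wrong label. I don't need a separate positive control, since one of the tubes must be one.

Contaminated reagents or permissive annealing would tend to give bands from both tubes, and a water control would expose the former. To get a clean but reversed answer, the true target would have to fail while the other tube alone picked up contamination. I find that too remote to justify more work.

I will run Df/Dr once on both tubes under the standard conditions, alongside a no-template control, and check the products on agarose. The tube giving the 490 bp band, with the other tube and the control blank, gets labelled V. dahliae. I am very confident that this is enough, with nothing outsourced.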